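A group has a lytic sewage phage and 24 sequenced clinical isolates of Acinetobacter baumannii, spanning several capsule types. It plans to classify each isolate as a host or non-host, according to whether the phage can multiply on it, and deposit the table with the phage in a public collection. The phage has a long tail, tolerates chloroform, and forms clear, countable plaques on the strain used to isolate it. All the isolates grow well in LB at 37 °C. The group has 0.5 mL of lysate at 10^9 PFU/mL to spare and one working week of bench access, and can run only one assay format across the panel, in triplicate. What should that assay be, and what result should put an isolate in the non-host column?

The table will claim that the phage can or cannot multiply on each isolate, so the measurement should detect progeny. Killing bacteria is a different property.

Consider spotting lysate onto lawns. Concentrated phage can kill without reproducing, and capsule depolymerase can thin a lawn without infection. Diluting to single plaques removes those false positives, but leaves a problem with the negatives. A phage that adsorbs slowly or releases few progeny may multiply without making a visible plaque. Across several capsule types, that could put real hosts in the wrong column. Growth curves share this weakness, since a culture can stay turbid while producing phage.

We can avoid both problems by letting the phage grow on each isolate in broth, then counting it on the original strain, where plaques are known to be clear. Chloroform tolerance lets us kill the test bacteria before counting, and good growth in LB means one culture condition serves everyone.

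Would supplies or time prevent this? Seventy-two cultures of one millilitre at 100,000 PFU/mL need under ten microlitres of lysate. Overnight incubation followed by spotted dilutions fits within the week. Resistant mutants may take over, but the progeny already released should largely remain. Carried-over phage cannot mimic multiplication, because we are looking for an increase.

I would run that broth amplification assay in triplicate, infecting early exponential cultures, incubating overnight at 37 °C, treating with chloroform, and titrating the cleared supernatants on the original strain. Include two controls, phage in cell-free LB and phage with the original host. Call an isolate a non-host under these conditions when none of its replicates exceeds the cell-free titre beyond counting scatter, about threefold, while the original host amplifies strongly. Consistent tenfold increases mark hosts, and anything between should be deposited as indeterminate. I am confident in this format, although extremely inefficient multiplication could still escape it.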